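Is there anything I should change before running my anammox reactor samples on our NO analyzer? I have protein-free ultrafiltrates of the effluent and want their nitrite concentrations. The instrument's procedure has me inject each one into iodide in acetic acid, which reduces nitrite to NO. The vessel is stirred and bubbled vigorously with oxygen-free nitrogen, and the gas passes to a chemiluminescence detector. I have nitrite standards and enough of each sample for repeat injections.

A rushed result based on peak height could give the wrong concentration, because peak shape changes with how quickly you inject and how quickly NO leaves the liquid. Integrate the whole peak, and keep the stirring and bubbling as specified.

There is a related measurement in which agitation deserves caution. When anammox extracts reduce nitrite enzymatically with ascorbate and a phenazine, shaking has been seen to lower activity. The evidence is limited and the mechanism unknown, but those reactions are best left still under a large headspace unless a direct check favors shaking. Your samples contain no protein, and iodide does the reducing under a stream of oxygen-free gas. There is no enzyme activity to protect, and brisk gas transfer is just what you need.

1. Load fresh reagent and fit the acid trap specified for your instrument. Check for leaks, then purge until the baseline is stable.
2. Hold the stirring speed, gas flow and temperature constant throughout the run.
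3. Inject a water blank and nitrite standards spanning the working range, all at the same volume. Fit peak area against concentration.
4. Dilute the samples into that range with low-nitrite water. Do not acidify them beforehand, because nitrite would start to decompose.
5. Inject that same volume of each sample at least twice, letting the signal return to baseline each time.
6. Calculate nitrite as (peak area − calibration intercept) ÷ calibration slope × dilution factor.
7. Spike a sample with known nitrite to check recovery, and repeat a standard periodically. Replace the reagent and recalibrate if its peak broadens or its area falls.

If the standards and recovery hold, report the concentrations as calculated.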